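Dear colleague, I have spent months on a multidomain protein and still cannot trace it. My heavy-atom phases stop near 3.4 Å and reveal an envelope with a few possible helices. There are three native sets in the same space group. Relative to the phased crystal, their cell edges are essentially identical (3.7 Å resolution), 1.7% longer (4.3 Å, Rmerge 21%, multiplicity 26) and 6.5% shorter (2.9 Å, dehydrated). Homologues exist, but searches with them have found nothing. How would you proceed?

I would begin cross-crystal averaging with the 4.3 Å set. The identical cell, if truly isomorphous, adds little phase information. The dehydrated cell has lost nearly a fifth of its volume, so its domains may have shifted, leaving no single operator that matches the density.

1. Check the partner's I/σ. Its Rpim is about 21%/√25, or 4%, so the Rmerge need not worry you.
2. Apply density modification, place your helices and draw a mask around them.
3. Index consistently and give DMMULTI only the partner's amplitudes and sigmas. Start with the molecule in the same position and orientation relative to the symmetry axes, and refine that operator.
4. Use any improved connectivity to assign domains. One may stay poor.
5. Now turn to the 2.9 Å data, running molecular replacement with each domain's averaged density separately.
6. Check that the hits adjoin sensibly and calculate combined phases. Build if all domains are readable, and confirm with Rfree.

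Experience with this order is limited, so let the maps guide you and treat the percentages loosely.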